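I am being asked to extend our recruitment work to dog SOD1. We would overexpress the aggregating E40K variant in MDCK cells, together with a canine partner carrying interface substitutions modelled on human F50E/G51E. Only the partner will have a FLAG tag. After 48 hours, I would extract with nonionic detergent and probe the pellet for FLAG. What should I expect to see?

The cells' own dog SOD1 might seem a nuisance, but it carries no FLAG. My hesitation is over treating a deliberately unpaired subunit as a passive passenger. Breaking an interface can also compromise solubility, and then the signal arrives whether or not anything recruits it. A FLAG band could thus persuade me that E40K captures monomers when it doesn't.

I suspect that I will see that band either way. Untagged human F50E/G51E, though close to native once purified, reaches roughly the insolubility of the ALS mutant A4V after 48 hours in HEK293FT cells. The mechanism is uncertain, so I can't assume that the canine construct follows suit.

I also can't settle it by imaging, since the human fusions look soluble. I will confirm that the new partner fails to dimerize, then fractionate it alone under the planned conditions, beside FLAG-tagged wild-type and A4V standards. If its pellet-to-supernatant ratio is near wild type, I can proceed. If not, I will compare ratios with and without E40K at 24 and 48 hours, and test association separately.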